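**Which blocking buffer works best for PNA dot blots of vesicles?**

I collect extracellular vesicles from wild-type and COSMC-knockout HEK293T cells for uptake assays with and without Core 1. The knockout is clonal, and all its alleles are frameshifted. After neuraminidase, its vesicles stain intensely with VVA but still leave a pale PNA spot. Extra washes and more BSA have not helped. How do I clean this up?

Spot an equal amount of vesicles from a C1GALT1 knockout of your line before changing buffers again. Those cells lack the Core 1 synthase, so they show your true background. Yours may still make a little Core 1, because COSMC2, long taken for a pseudogene, seems able to chaperone the synthase inefficiently. Better blocking would not remove that signal.

Give all three preparations neuraminidase and image them on one membrane, long enough to see pale spots without saturating wild type. Include no-lectin and galactose-competition strips, remembering that cross-reactive glycans can also be competed. Subtract the C1GALT1-knockout intensity from both other spots, then divide your clone's value by the wild-type value. The result measures relative binding only.

If it is consistently above zero, you probably have Core 1. You can test the explanation by selectively deleting COSMC2 too, which is worthwhile because the evidence so far is just lectin staining in a few lines. For uptake "without Core 1," use verified synthase-knockout or double-chaperone-knockout vesicles. Describe Core 1 in your current preparation as strongly reduced.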